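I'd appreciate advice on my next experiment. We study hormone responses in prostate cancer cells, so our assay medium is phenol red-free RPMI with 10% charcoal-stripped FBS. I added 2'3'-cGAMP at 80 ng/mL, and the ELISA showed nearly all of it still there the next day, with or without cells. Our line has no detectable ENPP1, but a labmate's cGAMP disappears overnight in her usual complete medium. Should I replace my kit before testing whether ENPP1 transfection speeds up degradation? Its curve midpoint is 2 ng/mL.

Keep the kit, because this is the result to expect from your medium and cells. If your labmate uses standard FBS, she is adding soluble ENPP1 with it. Charcoal treatment is intended to take out steroids and similar compounds, so it seems that your serum should behave like hers. Yet stripped FBS can be missing the hydrolytic activity. The reason is unknown and the observation may not extend to every supplier, but your cell-free wells support it for this lot. Reserve that lot and retest whenever you change it.

For the transfection, compare empty vector, active ENPP1, a catalytically dead mutant and medium alone. Rinse away any standard serum, add your assay medium with 80 ng/mL cGAMP, and collect samples straight away and after 20 hours.

Anticipate substantial loss only with active ENPP1. Dilute everything 1:40, which is 80 divided by your midpoint, and also read the active-enzyme samples at 1:4. Work out the fraction remaining in each condition, divide it by the fraction remaining in medium alone, and subtract from one to obtain the loss due to cells.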